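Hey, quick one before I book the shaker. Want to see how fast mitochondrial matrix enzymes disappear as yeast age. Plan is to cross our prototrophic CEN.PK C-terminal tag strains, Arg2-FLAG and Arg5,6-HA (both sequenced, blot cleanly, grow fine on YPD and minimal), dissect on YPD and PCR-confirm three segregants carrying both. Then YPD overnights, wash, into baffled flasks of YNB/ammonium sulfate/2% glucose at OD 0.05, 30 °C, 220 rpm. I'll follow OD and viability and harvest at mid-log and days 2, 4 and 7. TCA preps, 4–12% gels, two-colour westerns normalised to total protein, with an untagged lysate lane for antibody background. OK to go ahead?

What each tag reports is the first consideration. Arg5,6 is a precursor cleaved in mitochondria into acetylglutamate kinase and a reductase, so the C-terminal HA follows the reductase and runs well below the full precursor size. That is still a matrix enzyme, and the parent already blots cleanly. The two genes lie on different chromosomes, so roughly a quarter of spores should carry both tags.

The culture conditions are reasonable for chronological ageing. Prototrophy avoids starvation for an exhausted supplement. Unbuffered ammonium medium will acidify and may shorten survival, but viability is being followed, so protein loss that coincides with death can be recognised. TCA limits proteolysis during extraction, and total protein is a sensible reference when housekeeping proteins change. The blots will measure net abundance, which fits the question of disappearance.

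The less obvious issue is that these enzymes are not independent. Arg2, acetylglutamate synthase, associates with the kinase made from Arg5,6 and depends on it for activity and stability. Each tag has been shown to be tolerated only alongside an untagged partner. Cleavage should separate HA from the kinase, making a direct clash between tags unlikely. However, a small effect on precursor processing or abundance could combine with a mildly weakened Arg2-FLAG to restrict arginine synthesis.

Nothing before inoculation would reveal that defect. Dissection and overnights use YPD, which supplies arginine, and PCR confirms only the genotype. The ageing flasks would be the first test of the doubly tagged pathway. Outright failure would waste the booking, while partial limitation could alter both expression of these enzymes and survival.

The double strain is more likely to work than not, but one precaution is justified. Before booking, compare the segregants with both parents on minimal medium with and without arginine. If they grow like the parents without it, the time course can go ahead unchanged with reasonable confidence.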